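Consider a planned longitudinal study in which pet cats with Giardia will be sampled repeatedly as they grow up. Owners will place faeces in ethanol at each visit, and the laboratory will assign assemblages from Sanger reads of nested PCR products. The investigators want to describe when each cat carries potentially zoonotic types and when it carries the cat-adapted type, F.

The customary rule accepts a type once 18S and β-giardin match. Its flaw is that it treats evidence for F as evidence against B.

Follow how a read arises. An extract supplies templates, two rounds of PCR copy some of them, and Sanger sequencing displays chiefly the dominant product. A clean trace thus establishes what amplified at that locus, without listing everything in the cat. Indeed, samples reading F at both loci can read B at glutamate dehydrogenase (GDH).

Let S, T and G be the sets of samples showing A or B at 18S, β-giardin and GDH, among N tested. Barring contamination:

|S ∪ T| / N ≤ |S ∪ T ∪ G| / N ≤ true frequency.

In cats, G contains samples outside the other two sets, so the third locus improves the bound even though it fails about four times in five. The procedure follows.

1. At every visit, sequence 18S across the 5′ positions that set F apart.
2. Run β-giardin and GDH regardless of agreement or earlier visits.
3. Pool the assemblages across loci, which is one defensible scoring rule, and retest conflicts with blanks.
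4. Test each assay on replicated pure B and B/F mixtures, over several ratios and dilutions in faecal extract, with blanks. Consistent recovery justifies "no B detected" to that ratio. Otherwise leave status undetermined while trying a new assay for systematic losses or further replicates for sporadic ones.

For a discordant sample, the report could safely say, "B was detected at GDH alone, probably reflecting differing assay preferences." Writing "primer bias concealed a mixed infection" would go too far, since chance amplification and recombinant parasites remain possible. Nor would a later F result justify "the cat cleared B".

Report each visit as assemblages detected and loci sequenced, and present the three-locus frequency as a lower bound.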